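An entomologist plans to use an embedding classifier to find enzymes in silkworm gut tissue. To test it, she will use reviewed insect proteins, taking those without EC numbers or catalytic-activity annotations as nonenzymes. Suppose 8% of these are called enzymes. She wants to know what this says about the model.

**1. Are all those calls errors?**

The labels don't establish that. Among comparable, well-annotated microbial Swiss-Prot negatives, only about 60% have noncatalytic support, and some have catalytic annotations.

**2. Does that proportion hold for insects?**

It isn't established for them, so she must examine her own negatives.

**3. How should she proceed?**

Blind to predictions, she should grade current records as enzyme, likely enzyme, nonenzyme or uncertain, screening for inhibitors, pseudoenzymes and noncatalytic subunits. She should then compare grade sizes and mean probabilities, and describe the 8% as positive calls on proteins lacking enzyme annotation.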